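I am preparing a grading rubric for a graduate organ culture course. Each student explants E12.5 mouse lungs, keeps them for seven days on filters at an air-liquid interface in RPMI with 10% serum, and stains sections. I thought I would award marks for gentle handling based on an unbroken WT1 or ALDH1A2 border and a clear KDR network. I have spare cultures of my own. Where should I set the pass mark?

That rubric could fail your most careful students. After a week in culture, even well-handled lungs may show unfaithful WT1, ALDH1A2 and KDR staining, so expect no dependable border on any side.

Base marks on EMCN, ACTA2 or TAGLN, and POSTN, which tend to keep their patterns. Because the evidence is slim, confirm each in your own day-seven cultures, with uncultured E14.5 lung stained alongside. Unless your cultures validate the border stains, label mesothelium "not assessable" and deduct nothing. Have your slides graded blind, and revise any criterion they fail.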